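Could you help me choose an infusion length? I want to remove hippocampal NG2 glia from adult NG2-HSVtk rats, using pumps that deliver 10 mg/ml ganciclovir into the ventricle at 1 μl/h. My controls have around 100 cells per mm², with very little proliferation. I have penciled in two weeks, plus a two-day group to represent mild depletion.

Make two days your endpoint, and expect over 99% loss by then. Your pumps supply 10 mg/ml × 1 μl/h × 24 h = 240 μg daily. Multiply control density by about 0.15 for day one and by less than 0.01 for day two. That gives roughly 15 cells per mm², then fewer than one.

Low proliferation in controls makes slow killing seem reasonable, because the drug targets dividing cells. But survivors start dividing to fill the gaps, which probably draws almost the entire population into the drug's reach.

For mild depletion, pilot a lower concentration and sample early. Dilution alone will not hold the population at an intermediate level, since even 0.5 mg/ml can nearly empty the region in a week.

Not every lab gets such complete removal, so confirm it in your first animals. Score cells carrying both NG2 and Olig2, keep the hemispheres separate, and include drug-treated wild types. Examine neurons and cytokines too, because inflammation and substantial neuronal death can develop within those two days.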